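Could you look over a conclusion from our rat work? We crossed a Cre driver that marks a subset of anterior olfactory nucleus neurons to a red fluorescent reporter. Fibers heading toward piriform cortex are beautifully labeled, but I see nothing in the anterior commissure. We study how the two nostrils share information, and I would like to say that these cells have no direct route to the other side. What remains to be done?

Most people would reimage the commissure at higher gain and add rats. Neither settles it. Labeling that reveals packed fibers may be too weak for isolated ones, and each additional rat has the same weakness. With both sides red, you also cannot recognize arriving branches.

Put a strongly expressing, Cre-dependent AAV encoding membrane-bound GFP into one anterior olfactory nucleus, and allow three to four weeks. Pilot the volume for rats, then cover several subdivisions and include large injections. An empty result after a small one carries little weight.

Verify that the green cell bodies express your red reporter and lie within that nucleus, with no spread across the midline. Then work through serial sections of the opposite nucleus, bulb and piriform cortex, along with the commissure. Green branches there matter even if you never catch them crossing.

This concern rests on limited mouse cortex evidence, so comparing your two channels is the test for rats. If both are empty, report your injection sites and sizes, and strengthen the claim with single-axon reconstruction.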